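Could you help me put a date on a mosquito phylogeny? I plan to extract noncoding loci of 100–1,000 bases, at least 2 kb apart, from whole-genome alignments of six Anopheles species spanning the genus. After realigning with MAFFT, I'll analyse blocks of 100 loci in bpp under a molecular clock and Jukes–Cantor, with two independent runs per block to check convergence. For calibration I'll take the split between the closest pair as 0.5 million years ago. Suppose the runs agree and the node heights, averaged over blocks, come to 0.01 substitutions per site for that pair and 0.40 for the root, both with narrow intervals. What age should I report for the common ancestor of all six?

The arithmetic gives 0.5 × 0.40/0.01 = 20 million years, but that assumes substitutions are recovered equally well at both depths.

Some are lost before bpp sees them. Fast-evolving noncoding DNA won't align across the genus, so your loci favour constrained sequence. Uniformly slower rates would cancel in the ratio, but conserved motifs mixed with freely changing sites would not. MAFFT can also erase differences by lining up chance matches.

Others are lost to repeated changes at the same site. Jukes–Cantor is adequate at 0.01 and may well get the topology right, but a root height of 0.40 means a pairwise distance near 0.8, or about 49% observed differences. With gamma-distributed rates of shape 1, those differences imply a height of roughly 0.7, while the shallow node barely moves. That gives about 35 million years, and shape 2 gives about 26. Agreeing runs and narrow intervals cannot reveal this shared bias.

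I wouldn't report 20 million years as the age, because it is probably a substantial underestimate given your calibration. Refit in bpp with GTR plus gamma, check sensitivity to alignment filtering, and compare with coding loci, ideally using a deeper calibration. Report that estimate with the calibration's uncertainty included.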